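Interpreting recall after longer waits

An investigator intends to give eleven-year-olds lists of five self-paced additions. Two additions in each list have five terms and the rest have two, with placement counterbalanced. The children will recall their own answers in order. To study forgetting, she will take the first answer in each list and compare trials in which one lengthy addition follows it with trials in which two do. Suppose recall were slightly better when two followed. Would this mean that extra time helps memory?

Every list contains exactly two lengthy additions, so what follows the first answer reveals where that answer came from. If both lie ahead, the first addition was short. If only one lies ahead, the first was lengthy. The comparison of delays is thus also a comparison of two kinds of answer.

This matters because children of this age recall answers to long sums worse than answers to short ones, counterbalancing notwithstanding. The supposed advantage could appear even if longer waits do harm, provided that the cost of a lengthy first addition is greater. It would not establish that time helps.

No adjustment can separate the two effects using these first answers alone. The investigator could use the second position, comparing delays only between answers whose own additions are equally long. To keep her focus on first answers, she should set each addition's length independently, so that lists vary in their number of lengthy ones. She should then measure the cost by comparing long and short openers followed by the same sums, and measure forgetting by comparing delays within each opener length.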